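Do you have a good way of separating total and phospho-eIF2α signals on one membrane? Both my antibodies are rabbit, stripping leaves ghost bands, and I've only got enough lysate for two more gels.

The cleanest fix is to buy a mouse monoclonal against total eIF2α and use it with your rabbit phospho-Ser51 antibody for two-colour fluorescence. Both bands run at about 38 kDa, but different host species let you read them in the same lane without stripping. Try the new antibody on an old membrane first. With a cross-adsorbed anti-mouse secondary, leftover rabbit antibody shouldn't show, so you may recover your totals without using any lysate.

For a fresh gel, load about 15 to 20 µg per lane and transfer to nitrocellulose or low-fluorescence PVDF. Take a total protein image, block in 5% BSA in TBS, and incubate with both primaries overnight at 4 °C, starting around 1:1,000. Detect phospho at 800 nm, where background is lowest, and total at 680 nm, with secondaries at about 1:15,000. The primaries can occasionally compete, so compare them singly and together on spare lysate.

If you only have chemiluminescence, the mouse antibody still solves it. Develop phospho first, inactivate the HRP with 30% hydrogen peroxide for 30 minutes at 37 °C, then wash and reblock. Confirm with ECL that the signal has gone before probing for total. This won't work with two rabbit primaries, because the second round of secondary will find the first antibody again.

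If you can't buy anything, load each sample twice on one gel, cut the membrane vertically and probe each half separately. Total eIF2α is usually the stronger signal, so you can give roughly two thirds of each sample to phospho and one third to total. Normalise each band to its own lane's total protein stain before taking the ratio. I'd trust that more than harsher stripping, which can remove protein unevenly.

Whichever you choose, rehearse on expendable lysate from untreated and arsenite-treated cells (0.5 mM for 30 minutes), prepared with phosphatase inhibitors. That confirms the phospho signal responds and isn't saturated before you commit either remaining gel.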